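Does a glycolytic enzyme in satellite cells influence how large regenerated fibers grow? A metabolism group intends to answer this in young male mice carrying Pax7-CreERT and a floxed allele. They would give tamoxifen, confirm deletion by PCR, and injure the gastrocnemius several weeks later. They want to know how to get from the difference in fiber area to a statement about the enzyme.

Loss of a gene and loss of its protein are separate events. CaMKII, for example, can outlast tamoxifen treatment by three months in quiescent satellite cells. PCR and elapsed time therefore cannot certify that this enzyme is gone, and the design has to follow from measuring it.

Define U as the protein signal in satellite cells from a knockout's uninjured leg, divided by the matching control signal. Define R in the same way for that animal's other leg after one regeneration. U describes cells entering a first repair, and R describes cells entering a second. Both must come from freshly sorted, uncultured cells to represent the state in the muscle. Measure recombination in the same samples, and remedy inefficient deletion or impure sorting before using either ratio.

If U is near zero, the first repair already begins without the enzyme. If U is substantial and R is much lower, only the second begins depleted, which makes reinjury the design to try. If both stay high, an extra injury has not delivered a protein knockout.

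The second case leads to these steps.

1. Starting at four weeks of age, give six daily intraperitoneal tamoxifen doses, followed by weekly doses through week twelve. Include Cre-negative floxed littermates and Cre-only animals throughout.
2. At twelve weeks, deliver 10 µM cardiotoxin to ten gastrocnemius sites, at 3 µl per site.
3. After eight weeks, verify depletion by western blot of satellite cells from a separate cohort. Record its fiber sizes and Pax7-positive cell numbers to reveal any deficit carried forward.
4. Injure the same muscle again in the remaining animals, and measure cross-sectional area after 14 days.

Fibers acquire knockout nuclei through fusion, so a final deficit cannot be assigned specifically to satellite cells.

The group should obtain U first. If it is negligible and depletion in fibers is unnecessary, they should injure once. Otherwise they should obtain R and, if it is low, pilot this schedule beside a single injury.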